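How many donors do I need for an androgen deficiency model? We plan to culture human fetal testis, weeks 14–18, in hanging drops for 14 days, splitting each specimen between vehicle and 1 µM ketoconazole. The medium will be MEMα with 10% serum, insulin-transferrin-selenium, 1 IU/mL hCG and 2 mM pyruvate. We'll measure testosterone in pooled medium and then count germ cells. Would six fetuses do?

Most people would ask about tissue damage first, but cords stay intact at your 1 µM dose.

What affects your numbers more is that the medium stimulates the very process you want to inhibit. When a block is incomplete, driving the pathway harder may bring output back towards normal, leaving little difference to detect. Here hCG drives the Leydig cells while ketoconazole partly blocks their steroid enzymes, and this is probably why hCG can mask the suppression. Your treated fragments might never become deficient, and unchanged germ cell counts would then be misread as independence from androgen. More donors wouldn't repair that.

Take hCG out of the base medium, and give 1 IU/mL only to a separate arm to show that the tissue responds. Even second-trimester controls make enough testosterone without it. Replace all medium every 48 hours and pool it per fragment over the 14 days. Expect a fall of roughly 30–45%, for which six fetuses, analysed in pairs, is a reasonable start.

The evidence for masking is thin and labs disagree, so verify the fall in your own pools before counting any cells.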